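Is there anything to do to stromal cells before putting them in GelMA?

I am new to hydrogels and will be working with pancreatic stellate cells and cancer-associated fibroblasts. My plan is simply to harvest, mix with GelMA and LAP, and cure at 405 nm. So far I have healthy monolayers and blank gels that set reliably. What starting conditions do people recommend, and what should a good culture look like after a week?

The most useful addition is a two-hour antioxidant treatment before harvest. Although LAP with 405 nm light has a gentle reputation, embedding stellate cells directly can kill a large share of them. The radicals that link the polymer are the suspected cause.

Dissolve N-acetylcysteine in water to a final 163 mg/mL (1 M), adjusting to pH 7 with sodium hydroxide. Add 5 µL per mL of medium for 5 mM, and leave the cells in it for those two hours at 37 °C. A higher concentration can protect less well. Follow with three PBS rinses, because scavengers in the mixture can hamper crosslinking.

Detach, pellet, and resuspend at one million cells/mL in complete medium containing 10% GelMA and 0.1 mg/mL LAP (0.01% w/v). Promptly illuminate at 5.5 mW/cm² for 120 seconds, which delivers 660 mJ/cm², then return to normal medium.

A week later you should see interconnected stars, though some losses remain. If cells stay spherical, do a live/dead stain before assuming they are resting. Other formulations and cell types need their own pilot with and without pretreatment.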